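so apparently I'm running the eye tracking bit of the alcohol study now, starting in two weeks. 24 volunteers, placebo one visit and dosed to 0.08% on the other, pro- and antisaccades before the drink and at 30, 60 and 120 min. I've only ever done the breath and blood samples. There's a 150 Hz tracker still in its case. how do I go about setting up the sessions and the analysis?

Base it on the standardized antisaccade protocol of Antoniades and colleagues (2013), and unpack the tracker today to check that it records and exports. 150 Hz is fine for latency and direction errors, though marginal for peak velocity. Spend week one building the task, using the vendor's template or PsychoPy if supported, and week two piloting on three colleagues, right through to analysis. Borrow an experienced user for an afternoon if you can.

For the sessions:

- Use a chin rest about 60 cm from the screen, with constant lighting. Calibrate at every time point, aiming for error under one degree.
- Show a central dot for a random 1 to 3.5 seconds, then a target 8 to 10 degrees left or right for one second. People look toward it for prosaccades and to its mirror position for antisaccades.
- The full protocol is long for your schedule, so I'd run 40 prosaccades and 60 antisaccades in separate blocks, about eight minutes with calibration.
- Give practice at both visits, counterbalance drink order, and match time of day. Take breath readings at each run, and blood afterward.
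- Send a target onset marker to the gaze file on every trial. Check this first, because you can't calculate latency without it.

For the analysis:

- Detect saccades with the vendor's software or a 30 degrees per second threshold, and inspect some traces.
- Take the first saccade over two degrees. Exclude trials with blinks at onset or latencies outside 80 to 800 ms, and count exclusions by condition.
- Calculate median correct latency and antisaccade error rate, counting corrected errors as errors.
- Fit mixed models (logistic for errors) with drink, time, their interaction, baseline and visit order, plus participant as a random effect. Choose your primary outcome beforehand.

Expect alcohol to lengthen latencies, while error rates are less predictable. Drooping eyelids can spoil tracking, so watch the eye image and offer short breaks.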